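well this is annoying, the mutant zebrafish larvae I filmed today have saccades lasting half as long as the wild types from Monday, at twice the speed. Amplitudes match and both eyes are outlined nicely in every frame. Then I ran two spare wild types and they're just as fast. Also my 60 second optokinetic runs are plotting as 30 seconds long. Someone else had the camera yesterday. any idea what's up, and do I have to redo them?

My bet is that the camera was left at half your usual frame rate, while your analysis still assumes the old one. Half as many frames makes a 60 second run plot as 30 seconds, halves saccade durations and doubles velocities, without changing amplitudes. Your equally fast wild types show that it isn't the mutation.

To check, compare the frame count of one of today's runs with one from Monday. Dividing by 60 gives the real rate, which is safer than trusting the video header. Then look at the camera settings, including exposure, since a longer exposure can cap the frame rate even when the requested rate looks right. If those are unchanged, check the timestamps for dropped frames and the software for an option that saves every second frame.

You probably don't need to redo them. If the frames are evenly spaced, rerun the analysis from the raw angles with the true rate, so that velocity thresholds, filters and stimulus alignment are corrected too. Amplitudes, saccade counts and slow phase gain should all be recoverable.

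The exception is saccade duration and peak velocity. If each saccade now spans only a few frames, durations will be coarse and peaks underestimated. For a fair comparison, drop every second frame from Monday's videos and process both sets identically. If fine saccade kinetics are the point of the experiment, refilm at full rate with wild type siblings in the same session, and do it soon, while the larvae are close to the intended age.

Before the next run, save your camera settings as a preset, and have the script read frame timestamps instead of assuming a rate.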